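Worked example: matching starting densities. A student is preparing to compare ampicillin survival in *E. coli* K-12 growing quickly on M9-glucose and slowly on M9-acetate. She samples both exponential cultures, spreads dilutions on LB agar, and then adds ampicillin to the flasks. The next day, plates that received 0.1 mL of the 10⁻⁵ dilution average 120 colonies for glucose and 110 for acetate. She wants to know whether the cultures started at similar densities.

Divide the colony count by the volume plated and the dilution. This gives 1.2 × 10⁸ and 1.1 × 10⁸ colony-forming units per mL, so the starting densities were similar.

Rich agar can mislead after ampicillin exposure, when damaged survivors from fast-growing minimal-medium cultures may fail to form colonies. Those samples call for a most probable number count in their own medium, without drug. These cells, however, left the flasks before the ampicillin went in. They have no drug injury, and their ordinary plate counts can be used as they stand.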